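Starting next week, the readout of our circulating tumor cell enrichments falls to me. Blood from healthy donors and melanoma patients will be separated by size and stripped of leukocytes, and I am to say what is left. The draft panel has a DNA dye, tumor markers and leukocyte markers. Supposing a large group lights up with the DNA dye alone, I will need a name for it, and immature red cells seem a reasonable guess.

That guess would mislabel much of my background. In healthy and melanoma blood enriched this way, events that stain as bare nuclei are the biggest nucleated background class, roughly half of it. Leukocytes come behind them and erythroblasts well behind. My DNA dye cannot tell a free nucleus from a whole cell, so calling these events marker-negative tumor cells would be just as unsafe.

They may get through because they are big enough to sort with cells but lack the antigens that depletion relies on. Some may also come from cells broken during or after sorting. I can count them without settling that.

What the panel needs most is concanavalin A, to give those nuclei a positive identity. It also needs glycophorin A and CD41. I will work in this order:

1. I concentrate the product 50-fold, to about 100 µL.
2. I stain with DRAQ5, the tumor markers, concanavalin A, and antibodies to CD45/CD16, glycophorin A and CD41.
3. I run imaging flow cytometry with no further preparation.
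4. I gate on DRAQ5-positive, tumor-marker-negative events. Each class within this gate must be negative for the other three class stains.
5. I score the concanavalin A-positive events as bare nuclei.
6. I score CD45/CD16-positive events as leukocytes and glycophorin A-positive events as erythroblasts.
7. I score megakaryocytes by continuous CD41 staining with matching brightfield morphology. Dots of CD41 mean attached platelets.
8. I divide each class count by the total in the gate.

The four classes should account for over 90% of the background, and I will list the rest as unassigned. Today I will order the three missing reagents and put a bare nuclei column on the scoring sheet, to be filled in before any marker-negative event is interpreted.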